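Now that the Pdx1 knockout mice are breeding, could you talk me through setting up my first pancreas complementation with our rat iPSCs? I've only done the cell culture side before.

I'd intercross Pdx1 heterozygotes, inject labelled rat iPSCs into the blastocysts, and analyse the first round at E17.5 to E18.5, since unrescued nulls die within days of birth. Confirm that your approvals cover interspecies chimeras, and have a transgenic core do the injections and transfers, which take months to learn.

Your part is supplying good cells. Use a low passage, karyotypically normal, mycoplasma-free line with a ubiquitous fluorescent label, growing as domed colonies in 2i/LIF. On the day, dissociate to single cells, remove feeders by preplating, and keep the suspension on ice.

Superovulate eight to ten young females with 5 IU PMSG, then 5 IU hCG 46 to 48 hours later, and mate them. Collect embryos at E2.5 and culture overnight in KSOM. Mate CD-1 recipients to vasectomised males one day after the donors, so they are at day 2.5 for transfer. Inject five to eight cells per blastocyst, since heavy rat contribution kills embryos, and transfer seven or eight per horn. Give one recipient uninjected embryos to check the transfers and supply null controls.

Only a quarter will be null, so expect just a few complemented fetuses per hundred transferred and book several sessions. Look for a uniformly fluorescent pancreatic epithelium, compared with a patchy one in chimeric littermates, then stain for the label, insulin, glucagon and amylase. Vessels and stroma will remain largely mouse.

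Sort out genotyping beforehand, because rat Pdx1 can make a null look heterozygous. Use primers specific to mouse and check that pure rat DNA gives no band, or genotype sorted unlabelled cells.

If chimerism is poor, try another clone, then injecting about four cells at the eight-cell stage. Once fetal rescue works, let litters deliver, monitor pups closely for hyperglycaemia, and test glucose tolerance in adults.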